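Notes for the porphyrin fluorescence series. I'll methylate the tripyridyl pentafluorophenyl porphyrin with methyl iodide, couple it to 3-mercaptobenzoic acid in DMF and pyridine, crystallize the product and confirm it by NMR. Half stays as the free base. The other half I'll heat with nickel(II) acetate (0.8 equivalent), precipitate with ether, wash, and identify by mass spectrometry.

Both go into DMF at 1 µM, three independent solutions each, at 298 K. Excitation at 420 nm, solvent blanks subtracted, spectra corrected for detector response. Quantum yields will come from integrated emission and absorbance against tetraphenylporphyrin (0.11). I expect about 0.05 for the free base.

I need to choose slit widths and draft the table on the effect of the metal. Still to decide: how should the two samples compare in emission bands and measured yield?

Your two samples will differ in purity as well as metal. With 0.8 equivalent of nickel, at least 20% of the porphyrin remains free base, and ether should precipitate both cationic compounds together. Mass spectrometry can confirm the nickel complex without showing that it is pure.

That matters because nickel(II) porphyrins relax through metal-centred states within picoseconds and are essentially nonfluorescent. Both species absorb at 420 nm, but only the leftover free base emits. Neither blank subtraction nor the tetraphenylporphyrin reference removes that signal. The apparent yield will be about 0.05 times the fraction of absorbed light taken by the free base.

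Expect the same two bands in both samples, roughly 650 and 715 nm, with the nickel preparation giving an apparent yield of roughly 0.01, or more if insertion is incomplete. Tabulating that as fivefold quenching by nickel would mislead. Its excitation spectrum should show the free base's Q bands, and its lifetime should match the free base's.

Remetallate with excess nickel acetate until the inner NH signal and the absorption near 645 nm disappear, then purify. Set slits on the free base and reference, starting around 2–5 nm, and keep them fixed. Report the pure complex as having no detectable emission, with an upper limit.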